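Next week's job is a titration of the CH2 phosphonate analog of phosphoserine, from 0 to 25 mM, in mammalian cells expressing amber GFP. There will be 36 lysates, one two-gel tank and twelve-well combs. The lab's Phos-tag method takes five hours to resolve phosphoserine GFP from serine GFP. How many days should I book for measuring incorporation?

My timetable borrows its run time from different analytes. A close chemical mimic need not travel like its original, so borrowed timing can spoil the very band being measured.

Here, pKa reasoning would place the analog between serine and phosphoserine. In fact it can lag far behind both, for unknown reasons, and spread out during long runs. Five hours could make every dose look less effective than it is.

The evidence is narrow, so I'll give one morning to serine, phosphoserine and analog standards, starting with an 8% gel at 25 mA for 100–120 minutes. I want the shortest run with a compact, distinct analog band, even though the other two co-migrate. With standards and a marker on each gel, I need five gels, or three short runs. I'll book two more days for running them, blotting each entire resolving gel, and scoring the high, analog-dependent band as upper / (upper + lower).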